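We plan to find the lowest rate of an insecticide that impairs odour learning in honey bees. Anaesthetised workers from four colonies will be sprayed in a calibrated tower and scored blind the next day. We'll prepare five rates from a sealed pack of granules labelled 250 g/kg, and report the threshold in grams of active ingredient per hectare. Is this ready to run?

All five rates descend from one container, whose strength you know only from its description. Goods sold under the same description vary between batches, and an experiment confined to one batch credits its quirks to the named substance. Cell biologists meet this with antimycin A, a respiration blocker. For unknown reasons, one lot can stop heart-derived cells dividing while others barely slow them, and repeats from that vial agree nicely.

Your four colonies could agree just as nicely on the wrong threshold. A weak pack would make the insecticide seem kinder to learning than it is, and a strong one would exaggerate the harm.

So add some chemistry first. Commercial pesticides can depart from their labels enough to distort a toxicity test: on limited evidence, from about a quarter under to over a third above. Have three representative portions assayed by validated chromatography against a certified standard, and weigh out your granules from that result. Sample each stirred solution for analysis as you load it, and weigh sprayed discs before, during and after the series. Then report the threshold as measured concentration (g/L) times measured deposit (L/ha).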